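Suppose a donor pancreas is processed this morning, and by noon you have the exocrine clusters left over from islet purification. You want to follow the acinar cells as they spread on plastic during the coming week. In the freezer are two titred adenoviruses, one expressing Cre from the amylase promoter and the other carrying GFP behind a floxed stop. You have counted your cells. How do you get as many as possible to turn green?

A quick infection at 37°C would leave many true acinar cells unmarked, because warmth turns them duct-like and silences the amylase promoter while your vectors are still arriving. Cold holds their identity yet allows adenoviral transduction, so you can afford a long exposure. Today, add each virus at 100 infectious units per cell in chilled, serum-free medium, and leave the clusters at 4°C overnight. A few hours is unreliable. Tomorrow, wash them and culture with serum at 37°C, where Cre can be made. Expect roughly three in ten to be green five days later.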